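Feeding hormone precursors to stalled fly larvae is supposed to locate the fault in their production of moulting hormone. If cholesterol gets them moulting, its supply seems to be the trouble. But even a pathway weakened throughout can deliver one moult on extra cholesterol, probably through remaining enzyme activity, without carrying development much further.

The mistake travels well. Accept partial progress as complete success, and you will go looking for the fault in the wrong place.

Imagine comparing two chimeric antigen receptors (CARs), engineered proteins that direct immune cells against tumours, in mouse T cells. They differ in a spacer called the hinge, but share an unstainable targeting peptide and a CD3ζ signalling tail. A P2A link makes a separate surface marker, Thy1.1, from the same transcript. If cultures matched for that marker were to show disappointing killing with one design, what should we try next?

Redesigning the hinge assumes that everything before it succeeded. Yet the marker, like that single moult, vouches for only part of the process. We may have overcounted the cells that carry receptor, and be about to abandon a useful design. In human T cells, one of two closely related CARs can all but vanish while its linked marker remains plentiful. Evidence is sparse and the mechanism unknown, so in mice this is a possibility to test.

The next experiment is a western blot, with an antibody that recognizes the receptor's CD3ζ tail. Use about five million cells per design, and look for a band heavier than natural CD3ζ and absent from unmodified cells. If it is faint despite good marker staining, sequence the plasmid and remove the marker cassette. Should protein and killing return, compare both hinges that way, and blot any new construct before matching cultures by marker.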